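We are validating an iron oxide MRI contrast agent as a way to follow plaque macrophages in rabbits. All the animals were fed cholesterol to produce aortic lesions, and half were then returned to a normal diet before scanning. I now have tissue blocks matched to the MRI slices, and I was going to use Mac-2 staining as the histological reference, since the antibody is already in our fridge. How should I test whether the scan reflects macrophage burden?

Only a subset of plaque macrophages express galectin-3, the Mac-2 antigen, and that subset makes up more of the total once dietary cholesterol is withdrawn. Your reference would miss more cells in the continuously fed rabbits, so an accurate scan could appear to fail.

Use RAM11, the broad rabbit macrophage marker, on three to five matched sections per animal, and relate the MRI measurement to that. Stain for galectin-3 as well, with a nuclear counterstain. For each rabbit, divide double-positive cells by all RAM11-positive cells, and present this by diet group as its own result.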